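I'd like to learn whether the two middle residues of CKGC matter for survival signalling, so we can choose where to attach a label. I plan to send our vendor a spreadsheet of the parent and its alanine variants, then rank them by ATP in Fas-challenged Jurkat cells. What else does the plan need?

Add N-acetylation and C-amidation to every row, then check each certificate. Your ranking needs a working parent, and capped CKGC pretreated with dithiothreitol is known to protect a human T-cell line from Fas. Plain sequences generally arrive uncapped, and uncapped CKGC is reportedly very damaging, so you could end up ranking toxicity.

Pretreat everything with dithiothreitol in water for 30 minutes at 37°C, matching the vehicle. Screen any uncapped stock without Fas first, requiring around 90% of vehicle viability or better.

Confirm rescue by the capped parent at 600 μM, then rank the variants.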